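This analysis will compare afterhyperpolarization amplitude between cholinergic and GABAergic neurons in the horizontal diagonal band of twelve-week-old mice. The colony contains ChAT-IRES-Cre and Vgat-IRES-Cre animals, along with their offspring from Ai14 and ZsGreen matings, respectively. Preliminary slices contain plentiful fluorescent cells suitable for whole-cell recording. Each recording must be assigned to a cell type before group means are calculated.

Grouping by fluorescence alone could count cholinergic cells as GABAergic, because the Vgat cross permanently records past Cre expression and can label most cholinergic neurons here. GABAergic recordings will therefore come from adults given about 30 nl of Cre-dependent fluorophore AAV four weeks earlier, validated by Vgat in situ hybridization. The ChAT cross will stay, since it is usually as specific as virus. Because labs and animals differ, any cholinergic label must pass ChAT staining in at least 95% of local fluorescent cells. Mice with obvious off-target expression will be excluded.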